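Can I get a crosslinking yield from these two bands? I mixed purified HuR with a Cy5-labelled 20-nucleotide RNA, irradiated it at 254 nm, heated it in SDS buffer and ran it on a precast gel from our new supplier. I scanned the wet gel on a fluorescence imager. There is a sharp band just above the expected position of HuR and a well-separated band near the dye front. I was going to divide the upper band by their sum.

Yes, that calculation suits your experiment.

The time to worry about a supplier change is when labelled RNA is imaged after transfer to nitrocellulose, as in CLIP. Some membrane products keep non-crosslinked RNA, so treating everything on the blot as a covalent complex overstates the amount. There you would compare matched samples with and without UV on each membrane product.

You scanned the gel itself, so there is no membrane to retain anything. Heating in SDS disrupts ordinary noncovalent binding, and your short free RNA has run well clear of the protein.

Use a scan in which neither band is saturated. Draw a box around each band and subtract the background from an empty area of the same size nearby. Then calculate the crosslinked fraction as upper / (upper + lower), and average it over independent reactions. Report it as the fraction of labelled RNA crosslinked at your protein concentration and UV dose. It is not the fraction bound, since only some bound molecules become crosslinked.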